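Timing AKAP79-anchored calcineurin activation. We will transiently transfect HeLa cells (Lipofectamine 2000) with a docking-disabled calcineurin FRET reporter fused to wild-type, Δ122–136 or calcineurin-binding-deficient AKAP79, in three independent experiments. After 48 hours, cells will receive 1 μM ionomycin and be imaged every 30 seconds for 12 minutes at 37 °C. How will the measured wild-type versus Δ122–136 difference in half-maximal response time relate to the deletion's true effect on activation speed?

The measured difference should be a fair estimate of the deletion's effect on anchored calcineurin activation in these cells, in both direction and approximate size.

Because the reporter cannot dock calcineurin itself, it responds mainly to enzyme held by the attached AKAP79, and the binding-deficient construct shows the remaining background. Expression will vary from cell to cell, and very bright cells could respond more slowly if endogenous calcineurin becomes limiting. To bias the comparison, however, one construct would have to be expressed at a consistently and substantially different level. These fusions differ by only 15 residues in a largely disordered protein and are transfected identically, so their expression ranges should largely overlap. The fusion also fixes the reporter-to-anchor ratio at one to one, and half-time is measured against each cell's own maximum. Expression differences should therefore mainly add scatter to both groups.

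Frames every 30 seconds allow half-times to be interpolated for a response developing over minutes. A shift reproduced across the three experiments can be attributed to the deletion.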